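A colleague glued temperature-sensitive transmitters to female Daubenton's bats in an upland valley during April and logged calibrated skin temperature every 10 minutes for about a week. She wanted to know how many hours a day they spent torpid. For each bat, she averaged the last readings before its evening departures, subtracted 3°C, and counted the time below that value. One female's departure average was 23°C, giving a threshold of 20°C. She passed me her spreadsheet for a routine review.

These thresholds need replacing. That female could sit at 21°C all day and be scored as normal. At cool sites, skin may read cold even as a bat leaves, so departure readings can hide torpor. The mode is no safer, because days of cold put it within torpor too.

Pool each bat's valid readings for the whole week, take the 80th percentile, and subtract 3°C. Count two or more consecutive readings below this as a bout, and total the minutes daily.

Then draw the percentile and threshold on every trace. This check matters most, because the percentile is warm only when more than about a fifth of the readings are. A threshold still in the twenties, or a long cold stretch scored as normal, marks a failure. Report those bats' durations as lower bounds, and rerun with a higher percentile and without them.

The rule has not been physiologically validated, so also try other margins and see whether daily minimum temperatures tell the same story.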